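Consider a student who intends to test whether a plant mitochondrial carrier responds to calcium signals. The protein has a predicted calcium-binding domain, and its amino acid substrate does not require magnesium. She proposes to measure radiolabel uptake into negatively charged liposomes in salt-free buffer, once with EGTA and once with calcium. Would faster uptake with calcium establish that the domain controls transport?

It would not, because removing calcium also removes the only divalent cation. Human citrin can lose transport in such liposomes and regain it with calcium even without its sensor. For a plant carrier this is a risk to be tested. She should keep equal free magnesium in both conditions, initially about 1.5 mM, match their pH, and assay a domain deletion alongside. Since the necessary amount is unknown, any remaining stimulation calls for more magnesium. She should credit the domain only if stimulation survives and is absent from a deletion that still transports.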